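Caffeine can leave a chromatography column punctually on every run and still give wildly varying peak areas. When it emerges in mostly carbon dioxide, the spray feeding the detector probably pulses. Used as a standard, it then makes every result divided by it unsteady.

A standard can also shift in one direction. In E. coli, the reference promoter J23101 can be turned down by LuxR protein plus its inducer, although the cells grow normally. Gene activity expressed relative to it is then exaggerated.

Either way, a ratio is only as trustworthy as its bottom half.

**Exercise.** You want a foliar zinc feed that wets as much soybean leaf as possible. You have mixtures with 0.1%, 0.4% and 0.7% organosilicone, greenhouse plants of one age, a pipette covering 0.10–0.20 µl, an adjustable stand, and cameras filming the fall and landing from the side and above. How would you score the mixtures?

**Solution.** The tempting score is footprint diameter over airborne diameter. That makes the falling droplet your standard, like the caffeine or J23101, so ask whether it stays constant.

It may not. Pipetting surfactant solutions can trap bubbles, and the sparse evidence points to more at higher concentrations. This resembles the promoter's systematic shift more than caffeine's scatter, except that the standard grows. The richest mixture could wet most leaf and still score worst.

Release 0.15 µl of each mixture from one height. Measure wetted area from above at a fixed time after the footprints settle, and rank on that, reporting the gain at each concentration step. Check the side views for bubbles. Should you need a normalising diameter, calculate it from the volume: (6V/π)^(1/3) gives 0.660 mm.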